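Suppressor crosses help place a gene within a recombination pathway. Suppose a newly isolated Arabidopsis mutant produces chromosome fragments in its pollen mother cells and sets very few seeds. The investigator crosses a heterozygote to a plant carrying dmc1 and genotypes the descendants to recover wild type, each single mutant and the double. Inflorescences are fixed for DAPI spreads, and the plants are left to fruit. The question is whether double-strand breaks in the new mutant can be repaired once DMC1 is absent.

The answer must come from cells in which sister chromatids have separated. Ten apparently whole univalents at metaphase I are insufficient, since the pieces of a damaged chromatid can remain pressed against its sister. Some cohesion persists at centromeres until anaphase II, so both anaphase I and metaphase II can also flatter the double mutant.

1. Confirm that the meiocytes finish both divisions. The procedure is invalid if damaged cells arrest earlier.
2. Prepare buds of several sizes from several plants per genotype. Continue until each genotype provides roughly 50 or more cells between anaphase II and early telophase II. These cells decide the outcome.
3. Note the bridges and number of fragments in each. Grading matters because two genotypes can have damage in every cell yet differ greatly in severity.
4. Keep separate records of univalents, tangles, bridges and fragments at metaphase I and anaphase I, and list metaphase II by itself. Do not treat unequal segregation of whole chromosomes as breakage.
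5. Calculate fragmented cells divided by cells scored for every plant and stage. With plants as replicates, compare the double against both singles. An increase between divisions exceeding that in dmc1 points to hidden damage.
6. Count seeds per silique. Complete rescue should approach the dmc1 value, which is low because univalents are distributed at random.
7. Establish that breaks are formed, since chromosomes that were never cut also remain whole.

Report restored repair only when fragmentation after sister separation stays near the dmc1 level. If nearly all late cells are fragmented despite a tidier first division, report a milder phenotype with defective repair. Additionally removing RAD51 or XRCC3 tests whether the improvement requires recombination.

Evidence for the masking is narrow. Cohesion is its probable cause, but unresolved chromatid links may also break during division. Use step 5 to determine the size of the effect in the material at hand.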